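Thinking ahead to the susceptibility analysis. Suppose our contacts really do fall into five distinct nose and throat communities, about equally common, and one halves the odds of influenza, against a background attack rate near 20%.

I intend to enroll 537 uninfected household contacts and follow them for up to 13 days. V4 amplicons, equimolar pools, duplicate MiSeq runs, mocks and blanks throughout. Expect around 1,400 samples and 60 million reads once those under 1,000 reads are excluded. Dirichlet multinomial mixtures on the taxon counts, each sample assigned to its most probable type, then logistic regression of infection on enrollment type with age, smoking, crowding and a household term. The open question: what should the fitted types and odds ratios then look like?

A bacterium on your swab leaves warm mucus for transport medium, where it could multiply if left warm for hours. With prompt chilling it barely grows, and its DNA remains countable even if it dies. Because it was collected before detectable influenza, it should largely represent the community the virus encounters.

Its chance of being counted then depends on depth, which could blur assignments. However, at about 43,000 reads per sample, a taxon at 1% appears roughly 430 times, and even at your cutoff about ten times. The mixture model also accounts for read totals. Distorting the association would require many shallow samples and types distinguished mainly by rare taxa, which is unlikely with distinct communities and equimolar pooling.

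You should therefore recover about five types, each holding roughly 107 contacts. Expect around 12 infections in the protective type (11%) and 21 in each of the others. Its odds ratio should be near 0.5, with the others scattered around 1 against an ordinary reference type. Rough 95% intervals are 0.23 to 1.1 against one type, or 0.26 to 0.95 against the other four pooled, somewhat wider with household clustering. A correctly estimated halving could thus still miss significance.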